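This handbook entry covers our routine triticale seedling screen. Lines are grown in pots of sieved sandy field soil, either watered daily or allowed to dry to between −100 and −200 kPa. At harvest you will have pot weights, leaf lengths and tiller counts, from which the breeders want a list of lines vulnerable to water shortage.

Drying can harden even loose, sandy soil to about 1 MPa, and 0.75 MPa stunts amply watered wheat.

1. Probe wet and dry pots with a penetrometer, because weights alone cannot reveal hardening.

2. Grow the same lines in wet sand loaded to 0.75 MPa, with controls near 0.2 MPa, to isolate root impedance. Evidence from wheat is indirect, so triticale needs testing.

3. Compare stressed-to-control leaf length ratios across both systems, because matching responses suggest that the screen mainly ranks impedance sensitivity.

4. Until then, report only "sensitive to soil drying", because water shortage remains unproven as the cause.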